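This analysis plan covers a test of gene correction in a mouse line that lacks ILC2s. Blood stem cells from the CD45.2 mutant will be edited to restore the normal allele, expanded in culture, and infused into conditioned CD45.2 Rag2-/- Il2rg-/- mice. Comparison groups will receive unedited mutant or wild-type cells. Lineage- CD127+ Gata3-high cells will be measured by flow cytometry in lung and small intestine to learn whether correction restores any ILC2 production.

The primary endpoint will be the number of ST2+ CD25+ cells per organ within the Lineage- CD127+ Gata3-high RORγt- population, with frequencies reported alongside. Gata3 alone is insufficient because the recipient strain can retain immature lung cells that express it while lacking ST2 and CD25. Sharing the graft's CD45 allele, they could mimic a modest rescue or obscure a real one.

A conditioned group receiving no infusion will therefore be processed at each harvest. The residual population is not found by every laboratory, and the evidence covers only unirradiated lung, so we will establish our own baseline separately for each organ. The endpoint is valid only where this group is essentially negative and wild-type recipients are clearly positive. Engraftment will be verified through donor B or T cells.

Rescue will be declared when corrected grafts yield counts clearly above both the uninfused and unedited groups. Gata3-high cells without the maturity markers will be listed as unresolved until sorted and genotyped at a locus that distinguishes donor from host, such as Rag2.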